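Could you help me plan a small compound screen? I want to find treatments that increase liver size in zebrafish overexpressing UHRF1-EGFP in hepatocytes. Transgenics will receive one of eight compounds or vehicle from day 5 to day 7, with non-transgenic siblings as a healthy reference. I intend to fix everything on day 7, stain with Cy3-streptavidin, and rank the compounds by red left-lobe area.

Rank them by EGFP area. These livers can stop staining with streptavidin by day 7 while still showing a green outline, and siblings go on staining, so a good healthy reference would not alert you. A red-only screen could score a sizeable liver as zero.

Trace EGFP in all treated and vehicle transgenics, which keeps your main comparison on one label. Trace the sibling reference in Cy3. The labels give similar areas in day 5 transgenics.

Fix some of each genotype before dosing, and stain the genotypes together both then and at the end. Note the number of unstained livers per condition and retain those fish.

Add a nuclear counterstain and compare both fluorescent outlines with the anatomical border at each age, including in treated fish. Green fluorescence may leave out altered tissue by day 7, which would overstate the gap from healthy size.

State each group's label in the results. Pick hits from the EGFP ranking if it passes that check, and rank everything by anatomical area if neither label does.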